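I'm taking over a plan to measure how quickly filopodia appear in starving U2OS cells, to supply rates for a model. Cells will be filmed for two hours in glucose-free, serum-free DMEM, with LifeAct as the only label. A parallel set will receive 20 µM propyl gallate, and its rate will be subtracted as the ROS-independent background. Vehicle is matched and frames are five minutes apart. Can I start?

A marker that itself creates filopodia would be the obvious worry, but that concerns overexpressed fascin, and we're using LifeAct.

The subtraction bothers me more, because it treats a chemical quencher as an off switch. Quenching one species can generate a second, and when that second species carries the signal, the "background" contains more of the process than the sample does.

Here the signal is extracellular H₂O₂, and propyl gallate probably makes more of it by mimicking superoxide dismutase. At 20 µM it raises the number of filopodia on starved U2OS cells. Subtracting that set could hand the modellers a negative ROS contribution for a response that ROS promote.

I can't start as written. I'll use 60 µg/mL catalase for the parallel set, with heat-inactivated enzyme as its control, and call the difference catalase-sensitive, since the enzyme stays outside and intracellular ROS may remain. Before filming, I'll do endpoint counts to confirm that catalase suppresses the starvation response and that two hours of 0.2 mM H₂O₂ induces filopodia in fed cells. Propyl gallate stays only as a cross-check, in fed cells, starved cells and starved cells with catalase, where the enzyme should cancel its boost.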